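**Attributing an effect.** Subtracting a treated sample from its control measures everything the treatment did, including whatever nobody intended.

Aminooxyacetate is added to bacteria to stop an enzyme from making hydrogen sulfide, yet cultures can release more gas. It probably also disables related enzymes that use up sulfide.

Repeated iodide treatment strips hydrogen peroxide from developing petals, but their superoxide signal climbs. Nobody knows why, and changed cell shapes cannot be assigned to peroxide alone. The shared pattern is one reagent making two changes.

**Exercise.**

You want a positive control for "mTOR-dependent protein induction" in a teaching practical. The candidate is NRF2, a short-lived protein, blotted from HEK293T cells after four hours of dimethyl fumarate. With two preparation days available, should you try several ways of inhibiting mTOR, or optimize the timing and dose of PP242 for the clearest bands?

**Solution.** Optimizing one compound cannot reveal which of its actions produces the difference, since all enter the same measurement. PP242 is our aminooxyacetate, although here the extra action would mimic the expected result instead of reversing it. Students could be shown a convincing dependence that does not exist.

Try several. PP242 can abolish NRF2 induction in HEK293T although Torin1, rapamycin and starvation spare it, so another target is probably responsible. A short lifetime does not establish a need for mTORC1. Because published results conflict, test vehicle, PP242, 250 nM Torin1, 50 nM rapamycin and starvation, each with and without activator. Adjust PP242 and Torin1 to equal phospho-S6K and phospho-4E-BP1 suppression. If only PP242 works, choose another control.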